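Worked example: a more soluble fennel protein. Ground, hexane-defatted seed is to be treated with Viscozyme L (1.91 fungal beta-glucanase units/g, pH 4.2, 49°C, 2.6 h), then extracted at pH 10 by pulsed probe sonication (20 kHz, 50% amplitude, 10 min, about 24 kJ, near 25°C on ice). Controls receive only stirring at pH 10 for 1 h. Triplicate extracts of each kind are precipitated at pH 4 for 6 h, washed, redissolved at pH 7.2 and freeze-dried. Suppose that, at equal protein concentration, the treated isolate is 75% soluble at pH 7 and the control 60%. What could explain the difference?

Viscozyme is a mixture of carbohydrases that loosens cell walls and shortens the polysaccharides that trap or bind seed proteins. Probe sonication creates collapsing bubbles whose shear breaks up tissue and protein aggregates and can partly unfold proteins. At pH 10 the proteins are negatively charged and disperse readily. Acid precipitation and drying then bring them together again, so solubility at pH 7 depends on how easily those clusters come apart in water.

Could the added enzyme itself supply the extra soluble protein? At this dose it contributes roughly a few milligrams of protein per gram of meal at most, against something like a hundred or more from the seed, and much should leave with the supernatant and washes. That is too little to explain 15 percentage points. The comparison is also made at equal protein concentration, so a higher extraction yield alone is no explanation.

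The most likely reason for the rise from 60% to 75% is that the treated isolate contains smaller, more easily hydrated aggregates, with more charged and polar groups accessible to water and less attached insoluble wall material. Opening the cells may also release a more soluble mixture of proteins. Provided the gap clearly exceeds the variation among triplicates, it is a real benefit of the combined process. Dividing the credit among its steps would take enzyme-only, sonication-only and enzyme-free warm incubation treatments.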